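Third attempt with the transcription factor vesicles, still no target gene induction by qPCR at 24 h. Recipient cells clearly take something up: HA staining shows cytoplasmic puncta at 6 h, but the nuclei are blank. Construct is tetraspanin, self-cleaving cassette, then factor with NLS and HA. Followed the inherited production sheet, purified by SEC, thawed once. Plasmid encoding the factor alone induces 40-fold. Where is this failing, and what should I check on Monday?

My best bet is endosomal escape. Puncta with blank nuclei suggest trapped vesicles, and you don't mention a fusogen, without which EVs deliver very little protein to the cytosol. Next is failed cleavage, which would leave the factor tethered to membrane and look much the same. Low dose or activity lost in storage comes third.

On Monday, blot the vesicles for HA beside producer lysate and lysate expressing the factor alone. Mostly full-length fusion means you need to fix cleavage, so check which cassette you have and how it is triggered. If it is NS3 and the sheet adds an inhibitor such as asunaprevir, make a batch without it and compare free factor per particle. NS3 seems slow enough to allow loading without drug, and washing and warming isolated vesicles is unlikely to release more. Plenty of free factor points to escape, provided it survives proteinase K without detergent.

That same day, transfect the full fusion into recipient cells. Nuclear HA and induction would show that the released factor works, including any residues left by cleavage.

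Then make vesicles with and without VSV-G, starting at about a tenth of total plasmid DNA. Use them fresh at three doses spanning tenfold, and run qPCR at 6, 12 and 24 hours, since induction may be brief. Include VSV-G vesicles without factor, plus a prep from cells expressing VSV-G and untethered factor to flag plasmid carryover or passive loading.

If that fails, swap in Cre and optimise on reporter cells, which record delivery too slight to see by staining.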